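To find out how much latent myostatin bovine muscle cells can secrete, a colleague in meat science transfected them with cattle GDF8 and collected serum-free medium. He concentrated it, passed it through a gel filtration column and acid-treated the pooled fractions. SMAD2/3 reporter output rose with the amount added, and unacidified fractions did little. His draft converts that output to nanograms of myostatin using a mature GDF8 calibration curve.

The draft needs to establish how much of the signal belongs to myostatin. Muscle cells also secrete latent TGFβ, which acid activates and this reporter detects. If it shares the pooled fractions, it could produce every observation described. Evidence on the size of such background is sparse and may not carry over to bovine cells, so he should measure his own as follows.

1. Make a mock from empty-vector cells, keeping the starting volume, concentration factor and collected fractions the same.

2. Set aside untreated portions of sample, mock and buffer. Bring the rest to pH 2.5 for an hour and neutralize.

3. Test everything below reporter saturation in paired wells, one containing 100 nM GASP1. This pairing matters most, because GASP1 blocks GDF8 and GDF11 selectively. Follistatin and receptor kinase inhibitors are too broad. Show that GASP1 abolishes a similar dose of mature GDF8.

4. Turn each reading into GDF8 equivalents, since raw light units do not scale linearly with ligand. Take the GASP1 well from its partner and multiply by the dilution factor. This presumes that activities add, so look for agreement across dilutions and recovery of standard spiked into activated mock.

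5. See whether the signal surviving GASP1 resembles that of the activated mock. An active mock with inactive buffer implicates the medium, whereas active buffer suggests a pH artifact. Muscle cells may make their own myostatin, so note any mock signal that GASP1 removes. If background makes up most of the response, purify further.

6. Transfect reporter cells with the tolloid protease TLL2 and add unacidified complex the next day. Include mock, GASP1 and no-TLL2 wells. Expect qualitative confirmation, since protease and acid may activate different proportions.

He should replace nanograms secreted with GASP1-sensitive activity in mature GDF8 equivalents. Active ligand can stay prodomain-bound, and any GDF11 present would also be counted.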